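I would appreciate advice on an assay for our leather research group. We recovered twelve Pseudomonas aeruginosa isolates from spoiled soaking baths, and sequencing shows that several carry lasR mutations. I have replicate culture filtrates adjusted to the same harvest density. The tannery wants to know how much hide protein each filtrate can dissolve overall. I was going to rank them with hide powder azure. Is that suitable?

Go ahead with hide powder azure. It can mislead when used to detect the protease loss associated with lasR mutations, which calls for casein and elastin. Your question is bulk hide digestion, so a mutant that reads high belongs high in the ranking.

Shake equal filtrate volumes with equal substrate masses for a fixed time at one temperature. Centrifuge, read A595 and subtract a sterile medium blank. Check by dilution that the readings are in the linear range, then rank the replicate means and report them as hide-degrading activity under your assay conditions.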